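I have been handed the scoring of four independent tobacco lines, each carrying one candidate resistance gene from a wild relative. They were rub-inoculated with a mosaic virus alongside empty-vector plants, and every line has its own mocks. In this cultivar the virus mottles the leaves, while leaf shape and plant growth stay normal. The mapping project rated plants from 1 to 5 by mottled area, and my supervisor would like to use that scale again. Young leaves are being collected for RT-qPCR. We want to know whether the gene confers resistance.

Mottling is the only symptom here, and it is all the scale measures. I would worry if the scale combined several symptoms, because a single gene can suppress one while another persists and keeps the rating high. These plants have no second symptom to hide an improvement, so I will use the mapping scale as it stands. I will score blind against the mocks and compare each line with the empty-vector plants. If independent lines reproducibly show less mottling and less virus, I will call it resistance.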